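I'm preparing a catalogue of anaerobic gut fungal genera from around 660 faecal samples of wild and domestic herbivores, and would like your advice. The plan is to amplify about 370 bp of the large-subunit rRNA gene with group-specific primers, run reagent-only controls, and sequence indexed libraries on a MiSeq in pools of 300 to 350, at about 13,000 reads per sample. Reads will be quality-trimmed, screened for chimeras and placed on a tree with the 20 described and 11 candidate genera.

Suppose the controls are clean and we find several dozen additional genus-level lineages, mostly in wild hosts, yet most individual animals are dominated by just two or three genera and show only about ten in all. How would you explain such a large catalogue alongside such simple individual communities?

I first wonder whether ten genera per animal is just a sequencing ceiling. A pool of 350 samples at 13,000 reads needs about 4.6 million reads, comfortably within a standard MiSeq run. A genus at 0.1% should give 13 reads, and one at 0.02% would appear at least once about 93% of the time. Even if the dominant genera take 95%, some 650 reads remain for the others. I could miss trace members, but shallow sampling would not create dominance by two or three genera.

Could errors inflate the catalogue instead? Genus-level divergence of roughly 5% means about 19 changes across 370 bp, far beyond ordinary error after trimming. Residual chimeras could explain a few lineages, but hardly dozens that form coherent clades and recur mainly in wild hosts.

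The arithmetic also fits easily. Ten genera in each of 660 animals gives about 6,600 occurrences, ample for a catalogue of 70 to 90 genera, with some widespread and many restricted.

I would explain this as low diversity within animals combined with high turnover among them. Host biology, diet, colonization history and competition plausibly favour a few genera in each gut, while poorly sampled wild hosts contribute different ones. I would report the additions as candidate genera, with their prevalence and host ranges.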